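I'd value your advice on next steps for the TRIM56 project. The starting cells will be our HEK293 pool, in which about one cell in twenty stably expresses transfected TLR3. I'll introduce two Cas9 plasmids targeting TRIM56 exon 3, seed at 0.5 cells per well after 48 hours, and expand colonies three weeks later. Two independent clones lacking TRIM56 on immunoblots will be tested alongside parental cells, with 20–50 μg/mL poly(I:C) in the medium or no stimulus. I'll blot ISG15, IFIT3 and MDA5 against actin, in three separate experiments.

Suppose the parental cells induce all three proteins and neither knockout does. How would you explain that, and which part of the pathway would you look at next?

Poly(I:C) added to the medium is taken into endosomes and sensed mainly by TLR3, which ordinary HEK293 cells express poorly. Your pool's response therefore probably comes from the one cell in twenty carrying TLR3, amplified by interferon acting on its neighbours.

Now, what does cloning do to that? Each colony comes from one cell, with roughly a 5% chance of being TLR3-positive. The chance that both clones lack it is about 0.95 × 0.95, or 90%. They would then fail to induce all three proteins whether or not TRIM56 mattered, and repeating the experiment would simply reproduce that failure.

So my first explanation is that you cloned cells without the receptor, and TLR3 itself is where I'd look next. Check its expression in both clones before pursuing TRIF, TBK1 or IRF3. Better still, isolate a responsive TLR3-positive clone now and make the knockouts from that, alongside control-guide subclones. If knockouts that retain TLR3 lose the response, and restoring TRIM56 brings it back, you have grounds to move downstream.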